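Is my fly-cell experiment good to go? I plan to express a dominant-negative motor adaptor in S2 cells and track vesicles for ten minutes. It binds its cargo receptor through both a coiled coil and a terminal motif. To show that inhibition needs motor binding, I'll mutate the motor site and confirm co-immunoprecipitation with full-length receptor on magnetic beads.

Best answer: Not yet, because two interactions feed one band, and either may keep it there when the other fails. Annexin A2 blots have this problem: two proteases make nearly identical fragments, so inhibiting one seems to do little.

Your mutation might also break one receptor contact unnoticed, and you'd credit everything to the motor. I can't say that it will, but Alix Bro1-V I212D binds full-length Gag while failing to bind Gag without p6.

Whole-partner co-immunoprecipitation can miss a lost contact, so add two receptors, each missing one binding region. Test both with the wild-type and mutant constructs you'll use for imaging. Attribute the effect to motor binding only if each contact survives separately.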